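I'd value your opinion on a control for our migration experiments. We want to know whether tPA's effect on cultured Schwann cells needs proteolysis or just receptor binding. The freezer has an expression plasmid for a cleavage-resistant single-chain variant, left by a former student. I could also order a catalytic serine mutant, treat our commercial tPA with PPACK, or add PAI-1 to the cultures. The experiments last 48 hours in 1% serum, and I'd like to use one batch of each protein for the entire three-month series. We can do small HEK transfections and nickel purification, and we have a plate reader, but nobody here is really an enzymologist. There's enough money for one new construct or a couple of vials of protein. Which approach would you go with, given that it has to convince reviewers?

I'd order the catalytic serine to alanine mutant (S478A, mature numbering) and compare it with matched wild type. Buy both proteins from one supplier if affordable. Otherwise, order the His-tagged mutant construct, revert your freezer plasmid to wild type, and purify both in parallel. Freeze single-use aliquots at −80 °C for the whole series.

Skip the cleavage-resistant variant itself, because single-chain tPA is substantially active. PAI-1 affects migration and LRP1 binding in its own right. PPACK-treated tPA makes a cheap second control, provided you remove free inhibitor and check for residual activity.

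Show reviewers matched dose responses, low endotoxin and a chromogenic tPA assay on your plate reader, including medium collected at 48 hours. Equal migration responses would show that tPA's proteolytic activity is dispensable.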